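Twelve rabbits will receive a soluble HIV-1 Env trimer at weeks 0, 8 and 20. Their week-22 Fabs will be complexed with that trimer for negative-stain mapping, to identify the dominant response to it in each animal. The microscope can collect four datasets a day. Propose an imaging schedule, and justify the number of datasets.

Model answer: The number depends on whether one probe can adequately represent a mixed population of binders. It may fail for the minority, which is probably obscured by the majority. Thus an immunogen-matched trimer can leave out gp41 antibodies that appear on a related strain's trimer, and a study seeking every targeted epitope would need both.

That omission matters when a conclusion concerns minor responses or absences. This study asks only which response dominates on the immunogen, and an overlooked minor antibody would not change the answer. The matched trimer is sufficient.

I would book three days for twelve datasets. For each batch of four rabbits, I would incubate 15 µg trimer with 0.5–1 mg of each animal's Fab overnight, purify by size exclusion, collect similar particle counts, and report the most frequently occupied epitope.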